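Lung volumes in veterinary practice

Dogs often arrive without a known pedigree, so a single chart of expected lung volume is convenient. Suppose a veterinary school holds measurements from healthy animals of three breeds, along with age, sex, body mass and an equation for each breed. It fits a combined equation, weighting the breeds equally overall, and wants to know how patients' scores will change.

Equal weighting overall does not balance every age. If the breed with the largest lungs supplies most older dogs, the combined curve can understate decline and, being newly fitted, even exceed every breed's equation. This may explain why human GLI 2023 FVC predictions pass the 2012 European values at about 78 in women and 91 in men of average height.

Within each age band, divide each breed's weight × count by the total of those products and look for trends. Then plot all equations at matching sex and size. Wherever the combined prediction is higher, switching lowers percent predicted.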